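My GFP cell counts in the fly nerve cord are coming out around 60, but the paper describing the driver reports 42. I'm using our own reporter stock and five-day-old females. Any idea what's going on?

My best bet is that your reporter is more sensitive than theirs. Many drivers have a bright core population plus weakly expressing cells, and UAS copy number, insertion site and translational enhancers all affect how many you see. A 20xUAS reporter with antibody amplification could easily reveal 60 cells where a 5xUAS construct shows 42, and both counts would be valid.

Start by ranking the cells in a few existing stacks by brightness and comparing their positions with the published figure. Roughly 42 bright cells in the right places, plus faint extras, points to sensitivity. To confirm it, cross the driver to the paper's exact reporter and to yours, then process five or six cords of each together with identical imaging settings.

The next possibility is a difference in counting. Check whether the authors included every neuromere, especially the crowded abdominal ones, and whether they counted only a particular cell class. Maximum projections hide overlapping somata, while counting slice by slice can score one cell twice. Marking each cell once in Fiji's Cell Counter, ideally with a nuclear label, sorts this out.

Also compare their sex, age and rearing temperature with yours. Extra cells concentrated in the abdominal ganglion would suggest a sex difference if they used males, and warmer rearing generally strengthens GAL4 expression. Match their conditions in the comparison cross.

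Finally, your reporter may leak. Stain a few cords carrying the reporter without the driver, which you can do this week. If the extras appear there, switch to an insertion at another landing site. If that control is blank and you still get 60 with their reporter and conditions, request a fresh copy of the driver and ask the authors for an original stack.

If it does come down to sensitivity, report your own count with the full reporter genotype. Bear in mind that a strong effector may act in those faint cells too.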